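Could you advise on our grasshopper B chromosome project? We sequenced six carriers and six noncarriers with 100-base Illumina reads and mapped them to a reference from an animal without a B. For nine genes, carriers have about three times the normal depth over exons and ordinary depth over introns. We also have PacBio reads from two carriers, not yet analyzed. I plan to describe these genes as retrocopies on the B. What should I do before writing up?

Hold off on that label. Complete duplicates give the same pattern when their introns have diverged too far for short reads to align.

First, map your PacBio reads with a genomic aligner. Excess depth across the whole gene, with variants concentrated in introns, indicates a complete copy. Then separately realign candidate reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP, because standard settings can miss real retrocopies. Reads joining exons directly support retrotransposition. Where neither structure emerges, report amplified exons and leave both explanations open.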